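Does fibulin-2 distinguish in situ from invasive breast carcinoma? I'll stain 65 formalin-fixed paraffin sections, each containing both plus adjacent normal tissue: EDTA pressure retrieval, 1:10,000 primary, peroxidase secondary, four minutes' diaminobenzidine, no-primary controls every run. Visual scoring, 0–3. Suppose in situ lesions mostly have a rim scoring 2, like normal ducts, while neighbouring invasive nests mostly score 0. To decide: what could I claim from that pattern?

Let's start with what peroxidase staining was built for: formalin-fixed tissue in which the antigen survives processing and is exposed evenly by retrieval. We rely on that evenness whenever we read a blank as loss, and no-primary controls cannot check it.

Could the invasive regions simply have fixed badly? Fatty breast specimens can fix unevenly, and a dilute primary with brief development could turn weaker staining into zero. But to produce our pattern, the damage would have to follow invasive nests while sparing neighbouring in situ lesions and normal ducts, across most of 65 sections. Fixation gradients follow depth and tissue thickness, so that is unlikely. Those nearby rims scoring 2 are our internal positive controls, and we need only set aside areas where they fail too.

We could therefore claim that a fibulin-2 rim is generally retained around in situ carcinoma and undetectable around adjacent invasive nests under these conditions, distinguishing the two in this series. We should report the proportion of paired lesions showing that difference, including the exceptions. The pattern fits loss of the normal duct boundary, although it would not show that losing fibulin-2 causes invasion or establish accuracy in ambiguous biopsies.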